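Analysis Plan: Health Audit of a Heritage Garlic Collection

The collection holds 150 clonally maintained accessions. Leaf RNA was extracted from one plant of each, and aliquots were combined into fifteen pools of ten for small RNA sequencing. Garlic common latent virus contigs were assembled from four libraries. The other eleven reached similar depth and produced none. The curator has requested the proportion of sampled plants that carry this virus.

All fifteen pools will undergo RT-PCR, with positive and negative controls and sequence confirmation of products. Every member of an amplifying pool will then be tested singly, and those results will supply the infection count and its binomial interval.

We will not derive a sensitivity threshold from the four libraries with contigs. Because small RNA output reflects host silencing as well as virus load, an equally deep library may show nothing although most contributors are infected. Pools awaiting RT-PCR will be entered as "not detected by small RNA sequencing; number infected undetermined."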